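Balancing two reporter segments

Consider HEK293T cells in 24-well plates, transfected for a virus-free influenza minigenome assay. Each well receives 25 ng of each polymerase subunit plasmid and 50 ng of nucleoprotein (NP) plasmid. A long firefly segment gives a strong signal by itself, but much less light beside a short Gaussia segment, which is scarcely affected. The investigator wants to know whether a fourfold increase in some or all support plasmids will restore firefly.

The natural choice is to increase only the component that appears limiting. However, NP can be adequate at one polymerase dose and inadequate at another. Additional NP alone may do nothing, and additional polymerase alone may depress both reporters, firefly most of all. Raising them together offers the best prospect of restoring firefly, often with little change in Gaussia.

Prepare four mixes, bringing all to the same total DNA with empty vector.

| Mix | Each polymerase plasmid | NP plasmid |
|---|---|---|
| Baseline | 25 ng | 50 ng |
| Extra NP | 25 ng | 200 ng |
| Extra polymerase | 100 ng | 50 ng |
| Both | 100 ng | 200 ng |

Test each mix in replicate with firefly (F), Gaussia (G) and the two together. Calculate output by dividing each raw reading by its counterpart at baseline. Then calculate balance within each mix:

R = (F together / G together) / (F alone / G alone)

Competition favours Gaussia when R is below one. Output and balance can move in opposite directions. If firefly falls in the shared wells but falls further in its own wells, R may increase despite the loss of light. Any rise in R therefore requires inspection of all four readings, and rescue requires an increase in raw F together.

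Obtain expected signal ranges from replicated pilots at these doses, never by multiplying baseline light by the change in R. Note whether polymerase alone brings firefly close to background, where R becomes unreliable. Weak readings in that condition do not themselves indicate failure. Assess transfection using concurrent baseline wells, replicate consistency and preferably a control independent of the viral polymerase, which excludes the Gaussia segment.

Long templates may be more sensitive to NP scarcity, although this is unproven and host factors could contribute. The evidence comes from one system, and different starting proportions, reporter lengths, untranslated regions or cells may alter the outcome.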